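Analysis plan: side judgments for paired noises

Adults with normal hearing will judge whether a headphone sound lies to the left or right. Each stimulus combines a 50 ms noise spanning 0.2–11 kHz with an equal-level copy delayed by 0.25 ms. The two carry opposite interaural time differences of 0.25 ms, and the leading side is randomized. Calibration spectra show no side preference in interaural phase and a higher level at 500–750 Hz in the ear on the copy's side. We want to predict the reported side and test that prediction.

We will predict the copy's side directly from the measured level difference.

A reading at 500–750 Hz can mislead when the delay is long enough for level differences to alternate across the spectrum. Their pull then largely disappears and the lead wins, possibly because listeners favor timing cues during rising envelopes within auditory bands. In our design, however, the delay D equals the time difference T. The lag-side gain, 2|cos(πf(D−T))|, is consequently 2 at every frequency, and the lead-side gain, 2|cos(πf(D+T))|, can never exceed it. The calibration band thus points the same way as the spectrum as a whole, and no envelope model is needed to choose the side.

For each listener, we will calculate the proportion of responses toward the copy, averaging left-leading and right-leading trials equally to offset any response preference. We will report the group mean with a 95% confidence interval obtained by resampling listeners. An interval entirely above 0.5 will support the prediction. Conclusions will concern side only, since perceived angles would require separate calibration.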